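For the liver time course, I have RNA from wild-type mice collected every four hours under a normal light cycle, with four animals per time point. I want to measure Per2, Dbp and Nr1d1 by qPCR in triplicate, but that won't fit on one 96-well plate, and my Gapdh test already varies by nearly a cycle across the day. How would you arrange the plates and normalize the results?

Give each gene its own plate, with every time point on it. Assuming six time points, 24 samples in triplicate take 72 wells, leaving room for a five-point standard curve in triplicate plus no-template and no-RT controls. Plate differences then cannot masquerade as a rhythm. If you ever have to split a gene, balance time points across plates and repeat three calibrator samples on each.

I would not use Gapdh alone, since a cycle is about twofold and liver Gapdh can vary with feeding. Test Rplp0, Tbp, Ppib and Hprt, and keep the two or three that geNorm or NormFinder ranks best and that show no time trend. If they all move with Gapdh, suspect RNA input or reverse transcription. Reverse transcribe equal amounts, say 1 µg of DNase-treated RNA, in one randomized batch, and dilute about tenfold to cover all five or six plates.

With efficiencies near 100%, average the triplicates, subtract the mean reference Cq, and express each gene relative to its overall daily mean. Otherwise, correct for efficiency first. Fit a 24-hour cosinor to the log-scale values, with animals as replicates. As a check, Nr1d1 should peak around ZT6, Dbp around ZT10 and Per2 around ZT14 to 16.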